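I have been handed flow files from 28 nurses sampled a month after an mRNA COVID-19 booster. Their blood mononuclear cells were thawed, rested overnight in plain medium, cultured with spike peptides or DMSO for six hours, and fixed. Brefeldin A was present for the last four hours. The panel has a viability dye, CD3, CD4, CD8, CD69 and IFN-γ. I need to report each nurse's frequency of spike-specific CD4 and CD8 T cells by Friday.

The cells spent only six hours with peptide, and that settles how I gate them. In a 24-hour culture, IFN-γ from the true responders has time to activate mucosal-associated invariant T (MAIT), γδ and NK cells, which can end up as most of the producers. DMSO subtraction misses them because their activation depends on the peptide response, and they turn on CD69 too. With such files I would need to remove those lineages before drawing CD4 and CD8 gates.

Up to about eight hours, however, spike-induced IFN-γ comes from conventional T cells. The overnight rest does not count towards that time, since no peptide was present. This panel is therefore adequate, and I have no reason to restain anything.

I will gate live, single CD3+ lymphocytes, split them into CD4 and CD8, and measure the IFN-γ+ percentage of each. Then I will subtract the same nurse's identically gated DMSO value and report the difference as the spike-specific frequency.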